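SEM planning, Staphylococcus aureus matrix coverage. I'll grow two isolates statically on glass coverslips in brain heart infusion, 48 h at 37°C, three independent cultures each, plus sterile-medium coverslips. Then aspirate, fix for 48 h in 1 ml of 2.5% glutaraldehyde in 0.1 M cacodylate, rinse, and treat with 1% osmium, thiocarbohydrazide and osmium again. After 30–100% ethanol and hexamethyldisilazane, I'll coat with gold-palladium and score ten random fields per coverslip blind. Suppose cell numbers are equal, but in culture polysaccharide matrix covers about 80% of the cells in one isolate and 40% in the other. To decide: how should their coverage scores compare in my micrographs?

Both will probably score well below their true 80% and 40%, with the gap compressed. The richer isolate may still rank higher, but I can't rely on that.

The matrix is mostly water, and glutaraldehyde and osmium stabilise polysaccharide poorly. Some will wash away, and ethanol and hexamethyldisilazane will collapse the rest into strands and clumps, exposing previously covered cells. Identical processing won't cancel this, because loss depends on each matrix's thickness and composition. Blind scoring and sterile coverslips can't recover it.

I'll measure coverage on hydrated parallel coverslips by confocal microscopy, using fluorescent wheat germ agglutinin and a cell counterstain, and keep SEM for morphology, adding alcian blue to improve matrix retention.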